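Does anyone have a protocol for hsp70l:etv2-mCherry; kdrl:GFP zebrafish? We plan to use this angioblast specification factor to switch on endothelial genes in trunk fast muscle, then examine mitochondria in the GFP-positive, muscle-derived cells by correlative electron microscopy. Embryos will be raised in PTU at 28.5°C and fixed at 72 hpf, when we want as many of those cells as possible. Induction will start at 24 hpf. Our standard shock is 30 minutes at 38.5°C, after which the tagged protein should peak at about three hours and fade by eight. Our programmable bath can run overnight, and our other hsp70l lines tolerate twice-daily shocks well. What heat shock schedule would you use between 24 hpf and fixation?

A shock at 24 hpf should give peak Etv2 around 27 hpf and little by 32 hpf. That leaves forty hours before fixation, which makes repeated shocks look attractive. Whether they help depends on what a responding fibre does once the protein has gone.

Etv2 normally acts briefly. It switches on other endothelial regulators, including Fli1 and Erg, which maintain the programme as its own expression falls. A fibre that crosses that threshold should therefore need no continuing supply. GFP is also long-lived, so fading mCherry does not imply a fading reporter.

Some fibres may respond only partly and slip back toward muscle. Later pulses might hold a few of them, but maturing muscle should become progressively harder to redirect. I would expect shocks on the second and third days to recruit few new cells.

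Meanwhile, each pulse produces Etv2 throughout the embryo, including in vessels that would normally be turning it down. Repetition risks disturbed circulation, oedema and loss of the very cells you want. The tolerance of your other lines shows that the heat is acceptable, but says nothing about this protein. Late heating could also alter mitochondrial shape just before you preserve it.

Cells that do convert may narrow, move and join vessels, becoming hard to distinguish from native GFP-positive endothelium. An apparent loss of green fibres could thus reflect successful conversion, which more heat would not remedy. PTU should help you follow them and gives no reason to change the timing.

I would give one 30-minute shock at 38.5°C at 24 hpf, then leave the embryos at 28.5°C until fixation. Image the same trunk regions at about 36, 48 and 70 hpf in your first clutch, to confirm that the cells persist and establish which came from muscle. I am fairly sure one pulse will supply usable cells, and moderately sure that further pulses would cost more than they add.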